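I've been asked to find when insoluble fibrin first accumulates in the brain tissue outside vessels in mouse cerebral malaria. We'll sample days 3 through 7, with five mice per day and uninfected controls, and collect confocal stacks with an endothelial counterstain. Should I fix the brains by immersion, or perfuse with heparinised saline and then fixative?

The obvious worry is assigning deposits to the wrong side of a vessel wall, but the counterstained stacks cover that.

What makes me pause is a wash preceding a claim about first appearance. If the youngest form of a target is also the easiest to dislodge, washing delays its detection. That probably happens to the earliest coagula inside vessels in this model. They drift and dissolve, so timing them takes a readout without perfusion.

For that bias to operate, though, the target must lie loose in the path of the fluid. Mine is insoluble and embedded in tissue outside the vessels. Emptying the lumen won't carry it off, and any coagula that I flush away were never part of my count. Immersion would just leave more plasma background.

I'll perfuse as usual, stain for fibrin, and report the first day on which extravascular deposits exceed those in identically perfused controls.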